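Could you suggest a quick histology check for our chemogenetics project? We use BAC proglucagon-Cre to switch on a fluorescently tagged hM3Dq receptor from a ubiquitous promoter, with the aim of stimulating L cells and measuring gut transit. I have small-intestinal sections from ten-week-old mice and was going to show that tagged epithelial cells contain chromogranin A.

That check could suggest that only endocrine cells carry your receptor. This driver also recombines in hormone-negative villus mesenchyme, where labelling emerges postnatally, so your agonist might stimulate stroma too.

Stain those adult sections for GLP-1, vimentin and α-smooth muscle actin. Count lamina propria and epithelium separately across many villi, including proximal duodenum, judging position, shape and hormone together. Divide tagged GLP-1 cells by all tagged cells, stroma included. If villus cores carry the receptor, confirm any transit effect with an epithelium-restricted driver before crediting L cells.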